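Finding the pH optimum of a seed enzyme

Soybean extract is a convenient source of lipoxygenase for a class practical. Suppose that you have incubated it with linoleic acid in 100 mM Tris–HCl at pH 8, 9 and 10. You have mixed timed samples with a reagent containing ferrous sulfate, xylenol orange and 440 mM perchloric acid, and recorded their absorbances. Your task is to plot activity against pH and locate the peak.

First turn color into concentration separately for each pH. Dilute hydroperoxide standards in each of your three reaction buffers, include blanks, and develop them like the samples. Fit three lines over the linear range. Subtract each sample's no-enzyme reading, divide by the slope for its own pH, and then calculate rates.

Although the acid seems ample to erase buffer differences, equal hydroperoxide concentrations can give about double the signal in Tris at pH 10 as at pH 8. A common line would credit that extra color to the enzyme. The effect is sparsely documented, so compare your own three slopes.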